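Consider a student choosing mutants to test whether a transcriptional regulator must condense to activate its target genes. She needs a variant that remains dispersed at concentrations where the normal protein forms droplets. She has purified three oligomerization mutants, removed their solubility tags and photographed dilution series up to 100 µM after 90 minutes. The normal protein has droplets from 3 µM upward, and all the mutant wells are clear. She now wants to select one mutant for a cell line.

Images like these result from two successive processes: the protease frees the protein, and the freed protein assembles into droplets. Cleavage may finish in half an hour, while weakly interacting prion-like molecules stay dispersed for another 10 to 12 hours. A mutant that condenses slowly therefore looks, at 90 minutes, exactly like one that cannot condense. If it later supported transcription, the student might wrongly conclude that droplets were dispensable.

Her mutants' thresholds are still undetermined and could lie below 100 µM. Before choosing, she should concentrate the tagged proteins and extend each mutant series to at least 300 µM if possible. She should add protease, seal immediately, verify cleavage separately and hold the temperature constant.

The decisive step is to compare every construct at one time, at least 12 hours later. Because that interval does not guarantee equilibrium, she should look again at 24 hours and continue if any boundary is falling. She can then favor the mutant with the highest apparent threshold and check its behavior in cells.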